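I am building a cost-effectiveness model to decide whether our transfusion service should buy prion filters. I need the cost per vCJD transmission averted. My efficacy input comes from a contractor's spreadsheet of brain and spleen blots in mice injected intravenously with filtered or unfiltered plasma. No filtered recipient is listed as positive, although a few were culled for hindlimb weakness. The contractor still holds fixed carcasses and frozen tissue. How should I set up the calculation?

Using that spreadsheet directly could overstate transmissions averted and make the filters look too cheap. Plasma recipients can have abnormal prion protein (PrP) only in the spinal cord, even without symptoms, or transmissible illness with no detectable abnormal PrP. Those weak mice may be filter failures.

First, commission PrP immunohistochemistry on cervical, thoracic and lumbar cord from all animals, plus any fixed brain and spleen. Request blinded lesion scoring against age-matched uninfected controls. Treat otherwise negative animals without usable cord as indeterminate.

Next, build three nested counts: blot positives, all mice with specific PrP, and those plus mice with unexplained signs or excess lesions. For each, calculate:

E = 1 − filtered attack rate/unfiltered attack rate.

Cost per transmission averted = programme cost/(expected transmissions without filtration × E).

Carry the confidence intervals through. If the purchase depends on the suspected cases, have other causes excluded and consider bioassay of frozen tissue. Negative PMCA or RT-QuIC results cannot dismiss them. Present all three as scenarios, because nobody has established whether humans develop these forms.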